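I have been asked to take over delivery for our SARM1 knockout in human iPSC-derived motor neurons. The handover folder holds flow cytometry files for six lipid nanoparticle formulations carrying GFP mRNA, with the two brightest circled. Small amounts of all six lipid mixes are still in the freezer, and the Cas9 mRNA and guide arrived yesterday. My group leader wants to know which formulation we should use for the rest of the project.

A delivery ranking depends on the cargo used to make it, even when the cells stay the same. My files describe one short transcript. I need a much longer transcript and a small guide to function together, and a formulation with a severalfold lead in fluorescence can finish well behind in editing. Packaging, protection or release could explain that, though the cause is unsettled.

Could I just fit a saturation curve? No, because saturation squeezes differences without changing their order. The evidence for reversals is too narrow to give me odds, so I should treat both the direction and the size of any editing difference as unknown.

The main decision, then, is to keep the four uncircled formulations in play. Here is my plan.

1. I will use the flow files only to confirm delivery and flag toxicity. I also want varied compositions, including MC3 with a cationic cholesterol derivative, bought in small amounts.
2. I will load every candidate with Cas9 mRNA and the same chemically modified SARM1 guide at 1:1 by mass.
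3. I will give 125 ng total RNA per 20,000 neurons in 100 µL, plus a lower dose in case editing plateaus. Each condition gets at least three wells.
4. I will check viability and sequence the target around day 14. A harvest after a few days could miss indels that have yet to form.
5. For each pair, I will divide one mean indel fraction by the other at matched dose and time.
6. I will confirm the leader with fresh particles and another differentiation before requesting a bulk order. If its margin is within batch variation, toxicity and cost will decide.

If we later add siRNA, I will retest against both nontargeting siRNA and Cas9 plus guide alone at equal total RNA, since beating the first does not guarantee beating the second.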